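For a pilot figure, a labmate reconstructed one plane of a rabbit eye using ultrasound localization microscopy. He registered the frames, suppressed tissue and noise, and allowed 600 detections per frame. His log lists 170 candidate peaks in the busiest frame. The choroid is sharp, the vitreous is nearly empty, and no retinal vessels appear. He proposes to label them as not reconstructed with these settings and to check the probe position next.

The busiest frame held 170 candidates against an allowance of 600, so the allowance discarded nothing. A detection cap becomes a concern when frames fill it. The software then keeps only the brightest peaks, clutter included, and a dim layer can vanish beside a bright one even though the cap exceeds the expected bubble count. Here, an uncapped run would return exactly the same points, and there is no reason to request one.

He should proceed as proposed. Probe position is a sensible first check because rabbit retinal vessels occupy only a horizontal band, which a single plane can easily miss. He can locate the optic nerve head and acquire a plane that crosses the band beside it. If the vessels remain absent, he should examine whether the tissue filter removes slow flow, whether sensitivity is adequate for weak echoes, and whether the retina was perfused.

His label is appropriate because it makes no claim that blood flow is absent. The choroidal image can go into the pilot figure as it stands.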